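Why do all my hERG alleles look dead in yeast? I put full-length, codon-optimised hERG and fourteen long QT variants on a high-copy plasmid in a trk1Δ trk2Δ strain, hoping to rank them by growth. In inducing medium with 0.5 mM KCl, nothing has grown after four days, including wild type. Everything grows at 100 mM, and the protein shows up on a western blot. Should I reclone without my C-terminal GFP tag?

Best answer: Raise the potassium before you reclone, since GFP there appears harmless. Selection at 1 mM or less suits efficient uptake proteins, but hERG needs about 5–10 mM. It opens on depolarisation, so the very negative yeast membrane probably keeps it mostly shut. At 0.5 mM, working and dead channels fail alike.

Titrate wild type and empty vector at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl in your own medium. Pregrow at 100 mM, wash thoroughly, and inoculate at OD 0.05 into inducing medium buffered to pH 6.0 without potassium. Read for four to five days at room temperature.

Take each growth rate as the slope of ln(blank-corrected OD) against time. Choose the concentration with the largest reproducible advantage for wild type while empty vector stays nearly flat. That will be just below where empty vector starts growing, perhaps 7.5 mM.

Results differ between labs, so confirm rescue yourself. Include a known inactive allele too, because the assay's ability to separate patient variants is unproven.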